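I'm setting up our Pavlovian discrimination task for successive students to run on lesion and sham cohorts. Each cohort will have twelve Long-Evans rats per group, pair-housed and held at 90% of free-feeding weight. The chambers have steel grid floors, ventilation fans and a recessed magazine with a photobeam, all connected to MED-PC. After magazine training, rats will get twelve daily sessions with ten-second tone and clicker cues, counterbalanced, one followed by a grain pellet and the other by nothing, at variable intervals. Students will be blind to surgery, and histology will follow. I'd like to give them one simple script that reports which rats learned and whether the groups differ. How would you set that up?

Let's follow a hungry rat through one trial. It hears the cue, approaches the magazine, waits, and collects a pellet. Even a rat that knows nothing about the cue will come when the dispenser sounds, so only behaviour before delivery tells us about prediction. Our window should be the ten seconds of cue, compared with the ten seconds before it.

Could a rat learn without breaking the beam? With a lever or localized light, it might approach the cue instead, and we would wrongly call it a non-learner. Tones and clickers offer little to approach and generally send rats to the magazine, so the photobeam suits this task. What would learning look like at that beam, and must it look the same in every rat? Ours might enter and stay, while its cagemate checks repeatedly and a third simply arrives earlier. All get the pellet, so training need not make them alike. If we score only duration, we risk failing the last two, and if surgery or cohort changes the mix of styles, we could report a deficit where learning is intact.

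I would therefore have the script calculate magazine time, entries and reversed latency during each cue, before delivery. It would z-score these within each rat over all trials and combine them as that rat's first principal component, oriented toward approach. We would test whether cue separation in this score differs between groups across sessions, reporting all three raw measures too. Each rat's learning would be judged across them, with "nonlearner" reserved for those that discriminate on none.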